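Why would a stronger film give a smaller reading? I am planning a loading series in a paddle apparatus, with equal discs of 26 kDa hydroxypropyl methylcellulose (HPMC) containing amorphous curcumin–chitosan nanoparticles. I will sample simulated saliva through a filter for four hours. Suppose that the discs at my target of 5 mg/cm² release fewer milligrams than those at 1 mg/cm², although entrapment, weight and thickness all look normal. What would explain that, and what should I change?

Switch the matrix to hydroxypropyl starch and measure release again at 5 mg/cm², beside a low-loading control. Your HPMC formulation does lose release at that loading. A fivefold increase can more than halve the mass released, with routine film checks looking normal.

The cause has not been established. Curcumin may dissolve faster than it escapes the gel and precipitate inside. It may instead leave the film, precipitate in saturated medium and be caught by your filter. Filtered readings alone cannot distinguish these possibilities.

The remedy for these particles is better established than the explanation. Use 15% w/v hydroxypropyl starch, pregelatinized at 80 °C, with 5% w/w glycerol. Cast at a liquid height of 4 mm and dry for 3 hours at 60 °C. Four-hour release rises from a few percent to most of the dose. Faster disintegration might contribute, but polymer chemistry and content change too. Replacing glycerol with propylene glycol in HPMC does not restore release.

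The starch film is thicker, narrowly misses the content uniformity limit and crystallizes somewhat in accelerated storage. Move to starch, and include those properties in your checks.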